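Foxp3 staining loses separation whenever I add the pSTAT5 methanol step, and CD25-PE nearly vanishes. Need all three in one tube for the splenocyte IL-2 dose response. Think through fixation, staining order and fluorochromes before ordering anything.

Methanol is the likely cause of both problems: it denatures PE applied beforehand and can compromise Foxp3 staining. I'll keep it for pSTAT5, move PE after it, and pilot what I already have.

- I'll stain with fixable viability dye, rest the cells for 30 to 60 minutes, then give IL-2 for 15 minutes at 37°C, using zero and tenfold steps from 0.1 to 1,000 U/mL.
- Fixation goes straight into the stimulation, at 1.5 to 2% formaldehyde for 10 minutes, followed by ice-cold 90% methanol for 30 minutes.
- After two thorough washes, I'll stain for an hour with pSTAT5 Alexa Fluor 647, Foxp3 Alexa Fluor 488 (FJK-16s), CD25-PE and CD4, retitrating each.

If CD25 still vanishes, its epitope is the problem. I'll try 7D4, or prestain with a methanol-tolerant Alexa Fluor dye and rearrange the panel. PC61 must stay out until after stimulation because it inhibits IL-2 signalling.

If Foxp3 stays poor, I'll try overnight staining at 4°C, then Foxp3 kit fixative before methanol. BD's Transcription Factor Phospho buffer set is the fallback purchase.

One spleen split across these conditions, with zero and maximal IL-2 and a standard Foxp3 kit reference, should settle it. Tregs should respond at much lower doses than conventional CD4 cells.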